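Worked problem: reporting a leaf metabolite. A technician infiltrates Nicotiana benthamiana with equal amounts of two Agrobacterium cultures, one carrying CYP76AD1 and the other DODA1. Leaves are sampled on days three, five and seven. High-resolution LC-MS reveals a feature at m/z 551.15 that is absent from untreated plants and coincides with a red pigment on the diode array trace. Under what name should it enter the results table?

Enter it provisionally as a betanidin hexoside, most likely gomphrenin I. A database may offer betanin, but no gain in mass accuracy distinguishes isomers. Betanin, isobetanin and gomphrenin I all fit this ion and all absorb around 538 nm.

Gomphrenin I is favored because neither culture supplies a sugar-transferring enzyme. The plant's own activity probably glucosylates betanidin at the 6-position, whereas betanin is the 5-O-glucoside. This outcome is sparsely documented and should not be presumed in other species.

Three steps turn the provisional entry into an identification.

1. Run authentic gomphrenin I and betanin under C18 conditions that separate them. Beetroot extract alone is insufficient, since it provides no reference for the likeliest product.
2. Compare retention times in several leaves from each harvest, as the mixture can change.
3. Add each standard to a different portion of extract, and accept the one that increases the peak with no shoulder or split.

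Treat any small signal at betanin's position cautiously, because it may contain overlapping compounds. Apply the same check for positional isomers whenever a host completes an engineered pathway.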